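Reading quickly, I would have equated lost reporter protein with successful prime editing, when the edit is a stop codon. But merely directing the editor's DNA-nicking enzyme to the gene can lower the protein, by an unknown route. A guide that targets nothing misses this.

Yeast with disrupted sphingolipid synthesis set a similar trap. The membrane-binding protein α-synuclein gathers in spots while soluble controls stay diffuse, yet an ordinary fluorescent protein forms spots too once anchored to the membrane. Both controls remove the burden along with the interesting property.

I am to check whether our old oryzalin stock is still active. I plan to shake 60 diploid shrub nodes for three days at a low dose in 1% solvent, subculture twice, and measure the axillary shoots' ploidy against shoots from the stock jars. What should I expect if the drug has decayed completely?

My stock jars resemble the untargeted guide and the soluble protein, since they are spared the whole procedure. Anything that three days in the flask does would count as potency, and I could approve a dead bottle.

So I can't count on zero. Shaking with solvent can give tetraploids and mixoploids without an antimitotic, possibly through stress. A few percent is plausible, though the evidence is thin and limited to one species. I'll shake another 60 nodes in 1% solvent, subculture them alike, and record both survival and the ploidy of one shoot per survivor. A low yield will show activity only if it clearly exceeds theirs.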